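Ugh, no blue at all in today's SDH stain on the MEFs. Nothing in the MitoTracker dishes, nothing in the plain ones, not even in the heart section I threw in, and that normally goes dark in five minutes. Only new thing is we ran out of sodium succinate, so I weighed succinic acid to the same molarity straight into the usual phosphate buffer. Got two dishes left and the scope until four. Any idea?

The succinic acid has almost certainly acidified your mix. At the usual substrate concentrations it overwhelms the phosphate buffer, and SDH barely works at that pH. Put a drop of the leftovers on pH paper to confirm.

Make it fresh by dissolving the acid in buffer at about two thirds of the final volume and bringing it to pH 7.4 to 7.6 with NaOH. You'll need about two moles per mole of acid, so roughly 1 ml of 1 M NaOH for 10 ml of 50 mM succinate. Then add the NBT and any PMS, top up, recheck the pH and keep it dark.

Test it on a fresh heart section at 37 °C before touching your last two dishes. If that darkens in five minutes, go ahead, finishing any live imaging first. Don't count on restaining the earlier dishes, as the acid has probably damaged the enzyme.

If the heart stays blank at the right pH, borrow some sodium succinate and use fresh NBT and PMS. Leave the MEFs in the incubator until the control works, even if that means missing today's slot.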